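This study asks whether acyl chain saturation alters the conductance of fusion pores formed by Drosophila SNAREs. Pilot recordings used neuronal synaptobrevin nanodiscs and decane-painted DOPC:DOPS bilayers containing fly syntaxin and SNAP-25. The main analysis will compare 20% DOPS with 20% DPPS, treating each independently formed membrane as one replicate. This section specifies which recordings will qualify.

Include only bilayers whose lipids were deposited from water, in both groups. Painting would probably underdeliver DPPS, which is poorly soluble in decane, and replacing it with DOPS would erase the contrast. For each replicate, vacuum-dry 5 µL of 30 mM aqueous lipid, premixed with 1 µL of t-SNARE liposomes, onto the aperture for one hour. Fill the cup, press buffer through the plug, fill the opposite chamber, and reseal by brushing with lipid-free decane. Because tolerance of drying is uncertain for fly proteins, first verify that DOPS controls still yield pores.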